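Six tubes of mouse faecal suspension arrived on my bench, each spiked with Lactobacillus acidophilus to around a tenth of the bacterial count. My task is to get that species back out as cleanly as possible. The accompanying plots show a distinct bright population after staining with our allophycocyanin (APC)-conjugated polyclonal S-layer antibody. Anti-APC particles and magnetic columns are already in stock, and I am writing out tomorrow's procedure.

What matters most is giving the bead-bound cells 15 minutes at 37 °C in 0.25% trypsin-EDTA before they reach the column. Otherwise, faecal bacteria adhering to correctly labelled cells will stay through the rinses. The enzyme can loosen them while sparing the signal and magnetic hold.

So I will stain at room temperature for 15 minutes and wash for 5 minutes at 13,000 × g. Bead binding takes 15 minutes at 4 °C, with 10 µL particles in 100 µL PBS, 2 mM EDTA and 3% heat-inactivated fetal bovine serum. I must then wash and aspirate thoroughly, or serum will inhibit the digestion. After digesting in about 500 µL, I will load a conditioned column, rinse three times and elute into 500 µL off the magnet.

The evidence is narrow, so I will split the first tube and leave half undigested. Microscopy and cytometry of both fractions, gated on pure cultures, should show labelling intact and fewer negative eluate events. Poorer recovery means shortening the incubation. Because mixed clumps pass as positives, I will also plate and sequence.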